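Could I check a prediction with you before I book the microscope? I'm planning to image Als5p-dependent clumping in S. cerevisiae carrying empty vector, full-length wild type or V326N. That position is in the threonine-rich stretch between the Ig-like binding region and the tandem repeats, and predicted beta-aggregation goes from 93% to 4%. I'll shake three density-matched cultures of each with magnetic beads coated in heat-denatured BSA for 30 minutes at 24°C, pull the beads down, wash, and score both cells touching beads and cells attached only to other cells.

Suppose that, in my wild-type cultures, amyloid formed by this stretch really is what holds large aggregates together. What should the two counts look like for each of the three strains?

Your two counts report different contacts that survive washing. Cells touching beads mainly reflect the Ig-like region binding denatured BSA, while cells attached only to other cells reflect cohesion. V326N lies outside the binding region, so it should largely separate these activities. The separation may be imperfect, because amyloid interactions can also cluster Als5p on a single cell and strengthen its grip. Losing that could lower bead binding, but a densely coated bead still offers many contacts, so I wouldn't expect binding to disappear.

The mutant could also lose clumps simply because less functional protein reaches the wall. A severe defect would push both counts toward empty vector, so substantial bead binding argues against it, and surface immunostaining would check for a milder one. Conversely, buds, trapped cells and host flocculation can look like Als5p-mediated cohesion. In a nonflocculent lab strain, these should add only a few cells around each bound cell, too few to mimic large aggregates. Score a mother and bud as one.

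Under your assumption, empty vector should be near zero on both counts, with mostly bare beads. Wild type should be high on both, with large clumps in which cells attached only to other cells may well outnumber those touching beads. V326N should keep bead binding well above empty vector, though possibly below wild type, while its cell-to-cell count falls sharply, leaving mostly single cells and small groups on beads. The most telling comparison is the number of indirectly attached cells per bead-touching cell, which should be much lower for V326N. If this amyloid stretch were dispensable, the mutant would instead resemble wild type in both that ratio and clump size.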